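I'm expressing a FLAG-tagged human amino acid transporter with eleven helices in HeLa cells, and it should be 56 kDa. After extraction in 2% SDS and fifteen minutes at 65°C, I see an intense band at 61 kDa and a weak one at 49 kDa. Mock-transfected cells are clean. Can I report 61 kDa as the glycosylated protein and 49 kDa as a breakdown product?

Please keep both labels provisional. Atypical SDS binding could place your intact glycoprotein at 49 kDa. Your extraction, even at just 65°C, can make an aggregate the main band, only some 25% above monomer.

Prepare membranes from the same cells and rock them overnight at 4°C in 1% dodecyl maltoside with protease inhibitors. Centrifuge, mix the supernatant with reducing SDS buffer, and leave it unheated overnight. Run both preparations together. If harsh handling strengthens 61 at the expense of 49, the upper band is probably aggregate. If it holds steady, modification remains plausible. Sizes alone cannot decide this.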